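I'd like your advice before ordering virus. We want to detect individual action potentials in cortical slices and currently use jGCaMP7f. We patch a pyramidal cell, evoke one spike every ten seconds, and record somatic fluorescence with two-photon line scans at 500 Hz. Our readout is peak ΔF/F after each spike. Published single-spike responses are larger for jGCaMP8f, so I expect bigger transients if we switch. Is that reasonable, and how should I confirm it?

The usual approach is to rank indicators by single-spike response, and its flaw is that the ranking can reverse for spike trains imaged at ordinary frame rates. With 2 s gratings at 30 Hz, jGCaMP8f gives only about 0.4 times the peak of jGCaMP7f. Brief peaks fall between frames, and faster decay and greater linearity probably reduce build-up.

Your experiment has neither problem. Spikes ten seconds apart produce isolated transients, and a sample every 2 ms resolves the peak well. Single-spike sensitivity is the right guide, so order jGCaMP8f and expect larger transients. Do not apply the grating ratio.

To confirm the gain, record cells expressing each sensor at matched temperature, expression time and laser power. Calculate (F − F0)/F0 from a baseline just before each spike, align the traces to the electrical recording, and average the same number of repeats per cell. Compare peak amplitudes, then check single-trial peaks against baseline noise, since that determines detection. The exact gain in your slices may differ from the published value.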